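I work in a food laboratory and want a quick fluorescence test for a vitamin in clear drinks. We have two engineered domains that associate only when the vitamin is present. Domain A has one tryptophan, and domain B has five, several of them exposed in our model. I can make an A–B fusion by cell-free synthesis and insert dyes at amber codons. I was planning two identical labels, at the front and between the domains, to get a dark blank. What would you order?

The usual approach is to keep whichever domain order is convenient and add dyes until the blank is dark, but darkness helps only if binding reverses it. Although double labelling improves some antibody sensors, your dyes could remain mutually quenched after the vitamin binds and reduce the response.

Order B–A with one label. Tryptophans must touch the dye to quench it, so B belongs beside it. Place one amber codon in a short N-terminal tag, followed by about eight flexible residues, B, about fifteen flexible residues, A, and a purification tag. Try ATTO520 first.

Measure equal sensor concentrations without vitamin (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), with a solvent control. If Fden/F0 is near one, change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is small, work on release instead of adding quenchers.

Expect modest brightening. This guidance comes from one domain pair in buffer, so compare A–B if affordable and titrate in the drink itself.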